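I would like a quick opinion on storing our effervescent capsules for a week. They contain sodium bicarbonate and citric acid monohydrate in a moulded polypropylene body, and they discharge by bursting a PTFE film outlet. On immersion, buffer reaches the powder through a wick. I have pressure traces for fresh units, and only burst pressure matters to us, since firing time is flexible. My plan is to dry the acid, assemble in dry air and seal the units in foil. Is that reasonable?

Burst pressure records how strong an outlet is at the moment it fails. When the outlet is gelatin, which appears to weaken as it soaks, drying the acid can lower that pressure by slowing gas production and prolonging the soak. Your outlet is PTFE, which does not soften in water, so that concern does not apply.

Go ahead and dry the acid, assemble in dry air and heat-seal the foil. The wick will supply water for the reaction. As usual, test some fresh and week-old units to confirm that they fire at the pressure you need.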